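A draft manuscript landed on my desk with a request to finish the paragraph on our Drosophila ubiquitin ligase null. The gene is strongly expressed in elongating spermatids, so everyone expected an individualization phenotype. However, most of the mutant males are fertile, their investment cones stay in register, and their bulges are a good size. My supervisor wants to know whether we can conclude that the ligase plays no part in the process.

It is tempting to treat three reassuring observations as proof, but none shows the finished spermatids across cysts. Fertility tells me some cysts succeed. Cones and bulges tell me the machinery moves. I could see all that with something like half the cysts failing outright.

So I'll book the transmission electron microscope and write down my margin for normality before looking. I need cross-sections from several three-day-old nulls and matched controls. I'll stage by central position and differentiated mitochondrial derivatives. Since the major derivative darkens before individualization, the controls must supply my background rate of unfinished cysts.

For each cyst, counted once, I'll ask whether all 64 spermatids are separately enclosed. Then I'll score retained fingers of cytoplasm as their own outcome. Both defective fractions per male must match controls within my margin.

If some cysts fail beyond background, the ligase contributes without being essential, though abnormal mitochondrial differentiation or tubulin polyglycylation would mean the effect might be indirect. For now, my paragraph will say that males are fertile, cone movement appears normal, and the requirement remains open.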